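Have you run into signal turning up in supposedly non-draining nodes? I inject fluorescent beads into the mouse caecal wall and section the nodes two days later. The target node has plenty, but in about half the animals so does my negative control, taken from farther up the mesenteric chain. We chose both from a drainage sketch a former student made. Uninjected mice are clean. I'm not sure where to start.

I'd first question whether your control really is non-draining. The caecum normally drains to the separate large node nearest it, but mesenteric nodes are interconnected, and one farther up the chain may receive lymph from your target. Anatomy also varies enough that a sketch could be right for only half your mice.

Start with your existing slides, where the pattern gives useful clues.

- Beads in the subcapsular sinus or within cells suggest real transport, either directly or through the target. In that case, you need a different control.
- Beads on the capsule or in surrounding fat suggest peritoneal leakage. Check the omentum and mediastinal nodes next time, inject only 1 to 2 µl, pause before withdrawing and blot the site.
- Beads above the tissue plane or along knife marks suggest carryover. Collect and cut controls first, with clean tools and a fresh blade.

Then inject 10 µl of black Chinese calligraphy ink, such as AMI, subserosally at your usual site in three or four terminally anaesthetised mice and watch the filling order. It stays local and drains within seconds, whereas Evans or Chicago blue can spread enough to mimic shared drainage, and India ink may not drain. Brands may differ, so change ink if a good bleb marks nothing. If the control colours after the target, it is probably downstream. If it has its own vessel from the caecum, it shares the territory. Should the ink be inconclusive, section the whole chain in order after your usual two days with beads.

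For the next run, fix the injection position against a landmark and use a popliteal or inguinal node as your negative.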